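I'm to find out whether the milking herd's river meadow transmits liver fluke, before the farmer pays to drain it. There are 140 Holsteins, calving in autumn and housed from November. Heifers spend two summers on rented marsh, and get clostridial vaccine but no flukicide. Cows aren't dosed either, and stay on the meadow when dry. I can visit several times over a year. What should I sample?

These animals live in one place and then another, and I'm being asked about only the second. Any sign of exposure that lasts will travel with its carrier, and get charged to wherever the carrier is found.

Here that sign would be antibody. It often fades within six months of effective treatment, but nobody treats these cattle. They lose most flukes within two years, yet a few survivors probably keep the response going. If I simply counted positive old cows, I could recommend draining a harmless meadow.

So I must allow that heifer infection can apparently leave many cows positive for years, even most of an age group, though the evidence is limited. Before turnout I'll bleed second-season heifers, first-lactation cows and the oldest cows, request numerical ELISA values, and add coproantigen tests and egg counts for the cows. Modest values falling with age, with few eggs, would suggest persistence. High values in old cows, with strong coproantigen and several shedders, would suggest reinfection. Then I'll follow seronegative cows on the meadow, repeating serology at housing and faecal tests in winter, and blame it only if they convert.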